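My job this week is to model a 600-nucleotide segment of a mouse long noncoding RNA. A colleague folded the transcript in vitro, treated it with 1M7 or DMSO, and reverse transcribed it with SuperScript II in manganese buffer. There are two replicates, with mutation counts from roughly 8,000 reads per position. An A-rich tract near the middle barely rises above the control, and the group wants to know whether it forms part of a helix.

Can I take those low adenine values at face value? The case that would worry me is NAI read out by TGIRT-III, where adenine can have the smallest mutation increase and an open A-rich tract can look paired. These samples, however, were made with 1M7 and SuperScript II in manganese. Flexible adenines ordinarily respond well in that protocol, so the concern does not carry over and I will run the standard analysis.

1. I will mask primer-binding sites and positions with high background, and require at least 1,000 reads in both treated and DMSO libraries. Overall depth is good, but I need to confirm that the tract itself is covered.

2. At every retained position, I will subtract the DMSO mutation rate from the 1M7 rate. I will check that treatment raised the rates overall and that the two profiles agree.

3. I will put all four bases on one scale using the usual normalization, excluding high outliers and dividing by the mean of the top tenth of the remaining values. Nothing here calls for boosting adenines, and dropping them would discard the measurements most relevant to the question.

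4. I will give the full profile to the folding program as soft constraints, mark masked sites as missing, and calculate pairing probabilities along with the best structure.

5. I will judge the tract as a whole. A convincing helix needs a run of low values in both replicates and a plausible partner strand that is also unreactive.

If those conditions hold, I will report the tract as probably paired. The ordinary caveat applies: low SHAPE reactivity indicates a constrained nucleotide, and tertiary contacts can also produce it. Should the group need firmer evidence, I will suggest disrupting the proposed helix and restoring it with compensatory changes.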